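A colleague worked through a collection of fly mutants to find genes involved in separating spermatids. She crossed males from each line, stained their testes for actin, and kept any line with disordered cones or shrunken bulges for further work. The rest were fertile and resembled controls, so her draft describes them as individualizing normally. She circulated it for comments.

The flagged lines are reasonable candidates, but the others remain undecided. A testis can hold both failed and productive cysts, and orderly cones do not guarantee enclosure or clearance. Each line she wants to call normal needs transmission electron microscopy of mature cysts from several males, since immature cysts naturally share cytoplasm. She should count cysts with unenclosed spermatids, separately count those with uncleared cytoplasm, and require both fractions to match controls within a predefined limit. Otherwise, the draft should claim only fertility and apparently normal cone movement.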